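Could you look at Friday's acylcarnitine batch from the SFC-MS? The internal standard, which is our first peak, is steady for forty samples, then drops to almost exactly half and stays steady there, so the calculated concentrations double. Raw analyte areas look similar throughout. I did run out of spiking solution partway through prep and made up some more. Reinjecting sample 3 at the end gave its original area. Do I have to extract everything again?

Probably not. From your description, the second spiking solution was almost certainly half strength. Steady analyte areas and the unchanged reinjection of sample 3 argue against the instrument.

Check that the step matches where you changed solutions, then dilute both equally and inject each in triplicate. If the first is gone, compare the second with a carefully made fresh one. Your notes may show the dilution slip.

If confirmed, multiply the affected concentrations by the measured ratio of new to old (about 0.5), assuming the calibrators received the original solution. Any QCs spiked with the second should then pass. Document the correction, and re-extract three or four affected samples to verify it. Only if those disagree, or your SOP forbids correction, would I redo the samples after the switch.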